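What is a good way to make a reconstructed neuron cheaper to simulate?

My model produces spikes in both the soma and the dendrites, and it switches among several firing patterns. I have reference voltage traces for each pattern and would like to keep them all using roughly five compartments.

Best answer: Most people would merge branches and correct the membrane area. That leaves the two spike generators too close, which can cost Purkinje models their tonic firing and neocortical pyramidal models their bursts.

After merging, join soma and dendrites with one long, thin compartment containing dendritic channels. Vary its length at your model's axial resistivity, redoing the area correction, until every reference pattern returns. If bursts are missing, test shorter as well as longer, since either extreme can remove them. Evidence for this fix is limited, so compare dendritic voltages too.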